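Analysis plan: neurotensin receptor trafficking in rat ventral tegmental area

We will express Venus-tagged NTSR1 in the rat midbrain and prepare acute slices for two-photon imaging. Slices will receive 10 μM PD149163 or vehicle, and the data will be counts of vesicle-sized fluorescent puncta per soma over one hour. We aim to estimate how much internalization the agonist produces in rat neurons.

The primary outcome will be each slice's change from its own pre-drug count. In acute mouse midbrain slices, NTSR1-Venus is already punctate before stimulation, so an endpoint count here could credit the drug with structures that were there all along.

We will acquire a baseline stack in drug-free solution, add agonist or vehicle, and image every 15 minutes. A blinded scorer will count puncta. Changes will be averaged by treatment within each rat, then compared between agonist and vehicle.

Our first candidate for slice recovery is holding in the antagonist SR48692 at 1 μM, withdrawn only at imaging. Mouse slices handled this way retain baseline puncta and still respond clearly to 10 μM PD149163, although a benefit over ordinary recovery has not been shown.

A pilot will therefore divide each rat's slices between the two recovery conditions, with blind counts before and after agonist. If pretreatment consistently increases the response, or reduces starting counts without delaying or weakening it, we will adopt it and add antagonist-only controls. Otherwise, the main study will use ordinary recovery.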